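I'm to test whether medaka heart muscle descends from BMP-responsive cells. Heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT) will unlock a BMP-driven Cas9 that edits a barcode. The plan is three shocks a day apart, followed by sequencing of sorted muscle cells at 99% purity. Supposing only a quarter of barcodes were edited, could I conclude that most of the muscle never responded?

Contaminating cell types would be the obvious objection, but that purity disposes of it. What bothers me is reading silence from a detector that must first be switched on in each cell. Wherever switching is patchy, real events go unrecorded. I remember that an activation reporter in freshly infarcted mouse hearts misses most activated fibroblasts, probably through delay, making them look quiescent.

My equivalent would be muscle precursors with Cas9 still locked. A quarter might reflect my induction efficiency, and I could wrongly dismiss BMP.

For medaka that's only a suspicion. In zebrafish, on slender evidence, one shock edits about a fifth of barcodes and three distant shocks little more. An early shock and 16 closely spaced pulses edit about four fifths, with longer deletions and no measurable excess mortality.

I'll pilot an early shock, continuous 10 µM 4-OHT, and 16 cycles of 25 minutes at 37°C and 45 at 28.5°C, with embryos in separate PCR tubes. I'll compare survival and editing with three-shock siblings, and confirm excision in the muscle before interpreting intact barcodes.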